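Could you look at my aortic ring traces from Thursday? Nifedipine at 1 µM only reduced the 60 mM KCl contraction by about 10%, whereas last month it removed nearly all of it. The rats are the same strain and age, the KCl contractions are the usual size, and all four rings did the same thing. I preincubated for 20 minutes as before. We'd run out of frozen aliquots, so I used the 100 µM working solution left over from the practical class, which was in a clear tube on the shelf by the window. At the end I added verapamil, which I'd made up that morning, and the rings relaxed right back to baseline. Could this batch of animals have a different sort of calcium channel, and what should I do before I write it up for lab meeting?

Your nifedipine had almost certainly degraded. It is very light sensitive, and a dilute solution in a clear tube by a window can lose most of its activity within hours. There's no reason to suspect different channels: KCl contractions were normal, and fresh verapamil, which also blocks L-type channels, reversed them completely.

One repeat should settle it:

- Make a fresh 10 mM stock from powder in DMSO (3.46 mg/ml). Freeze single-use aliquots at -20 °C in amber or foil-wrapped tubes, and dilute on the day.
- Get a reference 60 mM KCl contraction in each ring and wash out. Preincubate separate rings for 20 minutes with fresh 1 µM nifedipine, the old solution if you still have it, or matched vehicle, then repeat the KCl. Keep the baths shaded.
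- Expect the fresh drug to remove nearly all the contraction. Adding it to the ring that still contracts in the old solution makes a convincing trace for your slide.

If fresh nifedipine also fails, check the dilutions and try another lot of powder.

For lab meeting, present Thursday as a probable reagent failure, with verapamil as the positive control, and leave those rings out of your pooled nifedipine data. Label the old tube so nobody else uses it, and tell whoever runs the practical.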